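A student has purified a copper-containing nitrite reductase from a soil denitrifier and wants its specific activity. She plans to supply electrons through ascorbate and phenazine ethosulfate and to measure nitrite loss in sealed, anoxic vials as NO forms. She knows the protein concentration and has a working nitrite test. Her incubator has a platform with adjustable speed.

**1. NO can inhibit the reaction. Should she simply shake the vials to drive it out?**

She should provide a large headspace and decide about shaking separately. In anammox extracts assayed with these reagents, extra headspace helps, whereas shaking can lower activity. That finding has little evidence behind it and no established cause, so it may not hold for her enzyme. A fast purified enzyme might also make NO quickly enough for mixing to matter. She needs to test both conditions.

**2. How should she set up that test?**

As a starting point, she prepares anoxic 200 mM phosphate at pH 6.2 with 1 mM ascorbate and 0.2 mM phenazine ethosulfate. More acidic buffer, or ascorbate above 2 mM, risks chemical nitrite reduction. She adds enzyme, starts with 0.5 mM nitrite, and seals 0.3 mL portions in 20 mL vials at 30 °C in the dark.

She first tries several dilutions without agitation to find one giving clear, linear depletion over two to four hours. At that dilution, she runs standing and shaken replicates side by side. Each condition needs its own enzyme-free blanks, since agitation could also alter the background. Leaving out ascorbate or mediator should essentially eliminate activity.

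**3. How does she obtain a result and choose between the conditions?**

She fits the linear decline in each condition and calculates:

Specific activity (nkat/mg) = (sample consumption rate − matching blank rate, in µM/s) ÷ protein in the reaction (mg/mL).

She adopts shaking only if it raises the corrected activity beyond the scatter among replicates. Otherwise, the vials stay still. To confirm the products, she uses ¹⁵N-nitrite under helium with GC-MS. Moles of nitrite consumed should match NO + 2 × N₂O + 2 × N₂, counting dissolved gas by Henry's law, and ammonium formation should be negligible.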